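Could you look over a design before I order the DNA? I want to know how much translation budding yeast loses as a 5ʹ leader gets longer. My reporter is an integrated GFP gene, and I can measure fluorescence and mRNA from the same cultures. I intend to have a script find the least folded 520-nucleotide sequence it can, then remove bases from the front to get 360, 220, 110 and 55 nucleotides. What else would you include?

I would change the design first. Selecting only against folding skews composition and can enrich short cytosine-rich motifs that repress initiation. Your longest leader would carry the most copies, so a modest length cost could look several times larger. Trimming the front also changes the sequence that recruits ribosomes. The first two steps below matter most, and you need both because their separate contributions are unresolved.

1. Give every construct the same first 45 nucleotides, roughly the footprint of the initiation complex, and the same start codon context. Vary only what lies between them.

2. Make the script reject known repressive motifs and upstream start codons throughout, including fixed ends and junctions. If you lack a motif list, ban adjacent cytosines. That shortcut is untested, but removes both implicated motifs.

3. Repeatedly mutate the 520-nucleotide leader, keeping variants with less pairing and more diverse short subsequences. Use partition function probabilities for the entire mRNA, including GFP and the 3ʹ UTR. Stop when the leader is almost wholly unpaired, then recheck each internally shortened version.

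4. List composition and motif counts by length. Expected copies roughly equal length times the product of the motif's base frequencies, so steady composition still allows accumulation. Include adenine-rich tracts, whose mild enhancement could hide a cost.

5. Design a second 360-nucleotide leader independently, about as similar to the first as shuffled copies are. That can exceed 50% identity. Matching expression argues against quirks, though it cannot reveal shared design biases.

6. Add a control with a stable 20-base-pair hairpin far from the cap. Expect tenfold repression or more if initiation requires scanning.

Finally, confirm transcript starts and divide fluorescence by mRNA. Losing about half across your range is a reasonable expectation, though it rests on one reporter in normal growth. If you see a much steeper fall, a plateau or a rebound, search the added segments for motifs and redesign suspects at unchanged length.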